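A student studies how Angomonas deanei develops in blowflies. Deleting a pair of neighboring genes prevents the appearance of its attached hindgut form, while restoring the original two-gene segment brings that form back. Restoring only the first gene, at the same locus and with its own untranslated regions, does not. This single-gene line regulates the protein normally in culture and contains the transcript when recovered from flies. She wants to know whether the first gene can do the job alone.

Trypanosomatids set protein levels largely after transcription, so a construct that works in culture can yield RNA but no detectable protein inside an insect.

Question 1. Has she shown that the gene is insufficient?

She has shown only that the construct did not rescue. Neither check establishes that the protein was present in flies.

Question 2. What should she measure?

She should immunostain hindgut cells from parallel infections with wild type, the deletion and both restored lines, imaging cultured single-gene cells identically. Sampling should cover normal expression, starting before developmental divergence where possible. Using gut-derived deletion cells as background, she should compare signal strength, location and positive fraction within stages identified by shape.

Question 3. How should she read the staining?

Expression matching the rescuing two-gene line means that the first gene alone is insufficient in this background. No signal in a stage that stains in controls points to the construct. If cells never reach that stage, missing protein could explain the arrest or be explained by it. Both negative results leave her question unanswered.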